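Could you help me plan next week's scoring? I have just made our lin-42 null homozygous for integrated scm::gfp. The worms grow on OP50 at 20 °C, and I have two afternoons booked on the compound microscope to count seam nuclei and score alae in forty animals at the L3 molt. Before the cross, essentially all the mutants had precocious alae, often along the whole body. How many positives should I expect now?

Expect very few, possibly none. The scm::gfp array can almost completely suppress early alae in a lin-42 null, even though you will probably count the usual 16 nuclei per side. The old penetrance cannot be assumed for your new strain.

The essential change is to score the unmarked parent alongside it on both afternoons. For forty usable animals, hatch about 200 eggs per strain directly onto food, since roughly three quarters will arrest. Spread them thinly, as starvation also weakens the phenotype. Beforehand, watch a few larvae through their molts to verify vulval invagination as your L3 molt landmark.

Using DIC, classify alae as absent, partial or complete. Compare strains by Fisher's exact test, once for any alae and once for complete alae. This also checks your particular allele, which matters because the effect is known from only one.

If they differ, take cell counts from the green strain and alae from the parent. To get both from one animal, test elt-5::his-24::mCherry, which seems to leave alae intact. Avoid substituting mlt-10::gfp, another strong suppressor.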